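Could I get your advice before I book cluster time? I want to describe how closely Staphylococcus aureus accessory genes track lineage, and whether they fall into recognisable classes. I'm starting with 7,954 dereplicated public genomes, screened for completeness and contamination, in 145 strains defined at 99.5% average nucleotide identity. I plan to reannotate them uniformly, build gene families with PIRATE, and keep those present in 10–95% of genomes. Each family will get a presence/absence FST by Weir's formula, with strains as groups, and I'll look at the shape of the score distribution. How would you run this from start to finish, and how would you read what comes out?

FST asks how much of the variation in a gene's presence lies between strains. A gene fixed in some strains and absent from the rest scores near one, while a gene equally common everywhere scores near zero. Your strains will differ in size, so I wonder about the big ones dominating. But Weir's estimator allows for unequal samples, and you've already removed near-duplicates, so I'd book the time.

I'd annotate everything with one Bakta version and database, then pilot PIRATE on a few hundred genomes to estimate memory and runtime. After the full run, make the binary matrix, apply your frequency filter and calculate FST. Shuffle strain labels for a baseline, and repeat with equal numbers from well-sampled strains to see how stable the scores are.

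Then plot the histogram, and FST against gene frequency. Two persistent peaks would support lineage-bound and widely scattered classes, whereas one broad spread would suggest a continuum. Finally, label families by element type, remembering that one prophage contributes dozens of linked genes, and map examples onto a core tree.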